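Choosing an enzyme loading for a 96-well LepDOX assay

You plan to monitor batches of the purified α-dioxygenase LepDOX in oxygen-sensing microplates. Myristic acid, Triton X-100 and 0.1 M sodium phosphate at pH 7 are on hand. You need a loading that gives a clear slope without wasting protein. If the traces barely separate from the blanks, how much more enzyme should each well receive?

An oxygen consumption rate depends on the identity of the buffer as well as its pH. Purified LepDOX is much less active in 0.1 M sodium phosphate than in Tris at pH 7, so adding protein would spend enzyme to compensate for an avoidable loss. Replace the buffer first.

1. Make up the wells in 0.1 M Tris–HCl at pH 7. Check the pH of the complete mixture at assay temperature, because Tris buffers weakly here.

2. Use 2 mM myristic acid and 1% (v/v) Triton X-100 at 25 °C. Keep volumes and handling identical, and include enzyme-free blanks.

3. Run an enzyme dilution series. Choose a loading at which the initial slope is easy to read and proportional to the protein added.

4. If you also need a working pH range, use 0.1 M sodium acetate at pH 4–6, Tris–HCl at pH 7–9 and glycine–NaOH at pH 9–10. Verify the pH in acetate at 6 as well, and expect little activity at pH 4–5. Do not substitute Davies universal buffer, which reduces the broad pH 6–9 plateau to weak activity at pH 7 alone.

5. Plot each buffer separately. A difference at the same measured pH is a buffer effect, so keep both values instead of averaging them.

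Is this sure to work? You can rely on purified LepDOX being much more active in Tris than in 0.1 M phosphate at pH 7. The loading that suits your plates still comes from the dilution series. Merely diluting the phosphate is at most something to try against a matched Tris control, since no safe concentration is established. Write Tris–HCl at pH 7 into the plate protocol and set the loading in it.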